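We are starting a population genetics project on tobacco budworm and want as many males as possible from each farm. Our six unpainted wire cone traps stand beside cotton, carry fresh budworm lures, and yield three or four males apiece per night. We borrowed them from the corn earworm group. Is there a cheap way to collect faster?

Try making the traps brighter. Corn earworm males seem to use contrast against vegetation alongside pheromone, so dull wire catches fewer even with good lures. Budworms may behave differently, so test this before converting everything.

Dress three cones and their collectors in white cheesecloth, keeping the passages open. Match each with an uncovered trap, use one lure batch, and alternate positions every night. Examine the counts and each trap's proportion of its pair's nightly total. Adopt the cloth if it consistently wins. Even for earworms, the size of the benefit varies widely.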